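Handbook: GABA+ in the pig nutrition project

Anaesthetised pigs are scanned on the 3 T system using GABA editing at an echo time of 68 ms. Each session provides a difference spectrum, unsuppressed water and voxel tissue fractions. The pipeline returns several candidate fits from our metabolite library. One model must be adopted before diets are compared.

1. Display each model's average GABA component, and distrust any covering 3.2 ppm. Our library omits macromolecules, so GABA can broaden to engulf both them and an unrelated signal there.
2. Tolerate residual peaks when GABA stays confined and the baseline stays flat. A smoother residual can conceal poorer sensitivity to differences between pigs.
3. Rank-correlate water-referenced, tissue-uncorrected estimates with grey matter fraction. Grey matter has more GABA, so a distinctly weaker model is suspect.
4. Let the displays decide in small cohorts, because correlations are noisy and this guidance is borrowed from human work.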